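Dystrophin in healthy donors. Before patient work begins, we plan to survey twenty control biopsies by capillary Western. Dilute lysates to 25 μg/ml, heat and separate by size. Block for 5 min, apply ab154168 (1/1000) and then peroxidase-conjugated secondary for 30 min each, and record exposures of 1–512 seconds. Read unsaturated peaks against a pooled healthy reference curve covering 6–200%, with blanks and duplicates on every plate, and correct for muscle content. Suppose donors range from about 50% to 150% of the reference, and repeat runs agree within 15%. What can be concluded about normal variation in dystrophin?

If I follow a dystrophin molecule, it is extracted, unfolded by detergent and heat, separated, and fixed to the capillary wall. It then waits through blocking and meets antibody for half an hour. It no longer needs its native shape, only an intact epitope, and once immobilised it cannot wash away.

Could it go unbound because the antibody is too dilute or the wait too short? It certainly could, but complete occupancy is unnecessary. Molecules from the reference get the same treatment, so a constant bound fraction cancels. At 25 μg/ml total protein, dystrophin is scarce, making antibody exhaustion unlikely. Any serious shortage would flatten the top of the reference curve, which extends beyond my highest donor. Even then, it would compress differences rather than create a threefold spread.

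The molecule is more vulnerable earlier, while the biopsy awaits freezing or extraction, because proteolysis could remove it from the full-length peak. Rerunning a lysate would not reveal that. However, explaining the whole range would require some specimens to lose about two-thirds relative to others, which is unlikely with promptly frozen tissue and intact-looking peaks. Fat and connective tissue are addressed by the muscle-content correction.

I would conclude that dystrophin really varies about threefold among these healthy biopsies, from roughly half to one and a half times the pool, well beyond the 15% assay variation. That includes any differences between biopsy sites, and twenty donors give only approximate population limits. Patient results should be expressed against this same pool, since a single healthy control could skew them substantially.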